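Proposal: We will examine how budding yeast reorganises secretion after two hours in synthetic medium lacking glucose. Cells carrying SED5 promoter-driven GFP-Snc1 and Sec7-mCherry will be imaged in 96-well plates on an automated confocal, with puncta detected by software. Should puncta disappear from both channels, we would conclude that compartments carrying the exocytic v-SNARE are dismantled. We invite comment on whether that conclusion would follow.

Review: The argument moves from the behaviour of two proteins to the fate of an organelle. Stress can separate those things. A surface-bound protein may leave an intact membrane, and one of two functionally redundant proteins may fade from view while the other stays.

Here Sec7 is the surface-bound protein, and Snc2 is the partner going unwatched. During starvation in potassium acetate, low-level GFP-Snc1 loses its foci in more than 95% of cells, while GFP-Snc2 stays bright on fewer, larger trans-Golgi structures. The cause is unknown, so I cannot say that your medium will do the same. Acetate starvation also releases some peripheral Golgi proteins, which leaves Sec7 in doubt. You risk describing remodelling as destruction.

Please compare both paralogs in your medium before choosing a reporter. Give SNC2 one N-terminal GFP at its own locus, under the same promoter, and mark the compartment in both strains with Drs2-3×mCherry, which is integral to the membrane. Include fed wells and early and late starvation times, and report cells with foci per channel before calculating overlap. If Snc2 persists on Drs2-positive foci, the compartments have survived, and Snc2 should be your reporter.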